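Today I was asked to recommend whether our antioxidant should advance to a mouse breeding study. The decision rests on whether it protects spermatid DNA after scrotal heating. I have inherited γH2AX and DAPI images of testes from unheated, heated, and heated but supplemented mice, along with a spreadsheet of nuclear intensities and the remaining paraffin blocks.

Most people would rank the groups by nuclear intensity and advance the compound if it lowers the signal. I first need to know where that signal sits. Anti-γH2AX might bind the neighboring acrosome, so a change in acrosome shape could pass for protection. Our controls cannot settle this, since leaving out the primary also removes off-target binding, and sex bodies demonstrate only on-target binding.

This cross-reaction is unproven, and reports on round spermatids conflict, so I will look for myself. I will recut the blocks, add peanut agglutinin, and inspect confocal planes stage by stage, starting with unheated mice. Only at stages where γH2AX tracks the lectin will I remove the acrosome, plus a margin for measured blur, from the DAPI region.

I must also match steps. Steps 9–12 normally carry real γH2AX, so sampling fewer of those cells could mimic a benefit.

If masking erases the protection, it may have been acrosomal. I will recommend breeding only if a per-animal benefit holds up with a second antibody and TUNEL.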